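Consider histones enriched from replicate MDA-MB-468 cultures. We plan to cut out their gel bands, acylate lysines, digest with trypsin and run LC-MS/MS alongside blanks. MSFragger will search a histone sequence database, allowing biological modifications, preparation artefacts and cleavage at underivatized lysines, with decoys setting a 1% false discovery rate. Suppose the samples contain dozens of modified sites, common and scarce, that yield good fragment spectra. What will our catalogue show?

My first thought is that these bands will also contain keratins, trypsin and other small proteins missing from the database. Could their spectra hit decoys and push the threshold above real modifications? They will produce chance matches, but to targets and decoys about equally, and mostly at low scores. To hide a well-fragmented histone peptide, they would need to match long ion series at the right precursor mass in appreciable numbers. With enriched, excised histones supplying most of the signal, I expect the losses to fall mainly on marginal spectra. A scarce peptide with a good spectrum still scores well, and adding contaminant sequences would be a cheap check.

I also have to consider chemical ambiguity. If I use propionylation, native propionyl lysine looks like derivatized lysine, and derivatized monomethyl lysine has the mass of butyryl lysine. Gel handling can also add formyl or methyl groups. Allowing for artefacts helps, but cannot distinguish identical compositions. This affects particular assignments, which would need an isotopically labelled reagent or other confirmation, and leaves most acetylation and methylation calls intact.

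I expect the catalogue to recover most of those dozens of sites, both common and scarce. Familiar marks such as H3 K9, K27 and K36 methylation and H3 and H4 tail acetylation should recur across cultures, alongside rarer marks supported by fewer spectra. Since 1% across spectrum matches does not guarantee 1% among rare sites, I would inspect the localising ions before claiming anything new.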